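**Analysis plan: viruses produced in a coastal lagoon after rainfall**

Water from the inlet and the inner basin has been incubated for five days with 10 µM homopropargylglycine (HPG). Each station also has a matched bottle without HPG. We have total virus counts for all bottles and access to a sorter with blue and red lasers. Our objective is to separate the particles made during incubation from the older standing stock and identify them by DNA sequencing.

**Rationale.** Recovery depends first on detection. Virions lie near the sorter's noise floor, where a conventional 15–30 minute click reaction may leave them unresolved. Our default will be six hours under argon with very dilute dye, which can improve both brightness and background while leaving DNA amplifiable. Oxygen exclusion sustains the Cu(I) catalyst and is expected to restrain DNA damage.

**Preparation.** Particles will be concentrated and given three washes in 0.02 µm-filtered PBS on 100 kDa filters.

**Labeling.** All buffers and reagents will be sparged with argon. Each freshly prepared reaction, about 250 µL, will contain 0.1 µM AF647-picolyl-azide, 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine and 25 mM sodium ascorbate. Sealed, almost full tubes will stand for six hours at room temperature, protected from light.

**Sorting.** After reagent removal on 100 kDa filters and SYBR Gold counterstaining, samples will be stored at 4 °C for no more than 12 hours before sorting. Gates on AF647 versus side scatter will come from each station's no-HPG control, reacted for the same duration. That control will also identify overlapping chlorophyll fluorescence. Microscopy will verify that collected particles carry both stains.

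**Sequencing.** We will aim for 100,000 particles per sample. These will undergo liquid nitrogen freezing, alkaline lysis and multiple displacement amplification before sequencing and assembly.

**Validation.** Six hours has not been established as optimal, and the separate contributions of the ingredients are uncertain. We will therefore divide the first labeled and control concentrates between 30 minutes and six hours. Separation will be assessed at fixed instrument settings, and viral contig yield at equal particle numbers and sequencing depth. The shorter reaction will be adopted only if it adequately resolves labeled particles.

**Limits.** RNA viruses and genomes below 10 kb will be poorly represented. We will make no claims about genome integrity or infectivity without separate tests.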